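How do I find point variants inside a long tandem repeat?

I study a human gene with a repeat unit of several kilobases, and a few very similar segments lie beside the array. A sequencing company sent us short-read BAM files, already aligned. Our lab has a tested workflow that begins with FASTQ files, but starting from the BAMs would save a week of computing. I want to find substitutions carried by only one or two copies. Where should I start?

Best answer: Spend the week, unless the BAM headers show exactly your tested aligner, version, options, and reference. The genome alignment decides which reads land in the array and which land next door. Realigning to one unit later cannot retrieve the missing reads, and the intruders turn into false variants. Even supposedly equivalent pipelines can divide these reads differently.

1. Get the raw reads, or group each entire BAM by read name and convert it to paired FASTQ.
2. Map everything to the whole genome with your tested command.
3. Extract within strict repeat boundaries, keeping multimapping reads.
4. Realign to one unit and call fractions down to about 1%.
5. Align the reference copies to each other and flag differing positions as possible artifacts.

The evidence for this upstream effect is limited and comes from LPA KIV-2. You can check your locus by processing a subset both ways, and skip remapping only if the calls match. Measure accuracy against repeat-specific amplicon sequencing. The calls will not reveal which copy carries a variant.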